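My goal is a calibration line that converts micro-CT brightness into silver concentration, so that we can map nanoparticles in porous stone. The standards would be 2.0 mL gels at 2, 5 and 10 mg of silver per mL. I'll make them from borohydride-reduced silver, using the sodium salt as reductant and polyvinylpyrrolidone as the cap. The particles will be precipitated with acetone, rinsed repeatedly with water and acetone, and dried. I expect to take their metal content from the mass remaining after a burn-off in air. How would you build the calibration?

Assay the silver in the powder that will go into the gels. Digest a weighed portion in nitric acid, bring it to a known volume, and measure silver by plasma emission spectroscopy. Divide the total silver found by the portion's mass to get the fraction f.

Your preparation leaves sodium borate in the dried silver powder despite the rinses, and a burn-off dehydrates that salt without removing it. The residue therefore sets only an upper bound. Standards based on it would hold less silver than their labels claim, and the error would pass into every map.

Arrange the work so that the assay describes the finished material:

1. Run powder X-ray diffraction with Cu Kα radiation over 4–90° 2θ, counting for 3.35 s at each 0.02° step. Search below the first silver reflection, at about 38°, for the sodium borates tincalconite and borax.
2. If you find them, try dialysis against pure water first. Its effectiveness is still an open question, so repeat the scan after drying, and look out for aggregates or lost material.
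3. Perform the assay now. A pattern showing only silver does not excuse it, as polymer and noncrystalline salt go unseen.
4. Weigh 4/f, 10/f and 20/f mg of powder into the three 2.0 mL gels, and prepare a blank gel.
5. Image them with the settings intended for the stone, and fit blank-subtracted attenuation against silver concentration. Image the stone before adding particles as well, so that you can subtract its background.

"Do we actually know why a soluble salt hangs on through all that rinsing?"

The borate comes from the borohydride. The likely reason it stays is that the acetone in each rinse precipitates it along with the particles, but that explanation is unconfirmed. The assay is valid whatever the reason, so label your standards from f and fit the line to those values.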